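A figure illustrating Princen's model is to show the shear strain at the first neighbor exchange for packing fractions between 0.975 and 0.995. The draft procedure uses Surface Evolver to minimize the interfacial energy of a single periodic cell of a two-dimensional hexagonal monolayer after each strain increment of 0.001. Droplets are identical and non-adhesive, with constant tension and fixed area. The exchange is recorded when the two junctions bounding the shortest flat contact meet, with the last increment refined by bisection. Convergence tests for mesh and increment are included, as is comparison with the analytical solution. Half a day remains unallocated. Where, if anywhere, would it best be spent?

A single periodic cell forces every droplet to deform and exchange neighbors together. That would be a serious restriction when predicting a real emulsion, where disorder allows local rearrangements at smaller strains. Princen's model imposes the same perfect order, however, along with identical, non-adhesive droplets of fixed area and constant tension in two dimensions. The simulation and the theory therefore describe the same system, and a larger cell would add nothing to this illustration.

They could still disagree if they defined the exchange differently. At finite liquid content, the junctions are Plateau borders with a finite size, and they touch before the point vertices of a dry foam would meet. Recording the moment when the shortest flat contact vanishes between its bounding junctions captures that event, which is also the model's criterion. Without adhesion, there is no finite contact angle to alter it. The figure needs only the first exchange, so any difficulty in rebuilding the topology afterward cannot affect the plotted value.

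The packing range is also comfortable. Its lower end, 0.975, is well above the value of about 0.907 at which hexagonally packed circles just touch, so substantial flat contacts exist at the start. At 0.995 the borders are smaller, but their radius of curvature is still roughly a fifth of the hexagon's side and is readily resolved. What remains between calculation and theory is discretization. Steps of 0.001 bracket the event closely, bisection sharpens it, and the convergence tests address both mesh and step size. A mistaken area constraint or strain convention should show up in the analytical comparison already planned.

The half day is not needed here. Run the procedure as drafted and make the figure.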